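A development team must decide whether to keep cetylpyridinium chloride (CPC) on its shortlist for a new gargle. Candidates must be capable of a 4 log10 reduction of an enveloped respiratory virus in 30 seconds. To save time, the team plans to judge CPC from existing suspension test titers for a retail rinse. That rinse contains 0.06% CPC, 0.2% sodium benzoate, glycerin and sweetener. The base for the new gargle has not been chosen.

**1. Why does the rinse's sodium benzoate matter to the shortlist?**

Benzoate can weaken CPC, probably by encouraging micelles that leave less surfactant free. From mM = 10,000 × percent (w/v) / molecular weight, the rinse holds about 14 mM benzoate against 1.8 mM CPC. It could miss the target even if CPC alone clears it easily, and the team would discard a useful active.

**2. Which measurements should decide the matter?**

Compare 0.06% CPC alone, CPC plus 0.2% sodium benzoate, the rinse and ideally its vehicle, at equal pH, soil load and contact time. Stop exposure promptly, verify recovery and cytotoxicity, and compute log10(control titer / treated titer). If both prepared solutions reach the detection limit, dilute them to look for an interaction.

**3. How should the team act on the outcome?**

If CPC passes alone but fails with benzoate, keep it, choose another preservative and test the finished gargle. Simply adding an allowance to the retail result is unsafe, because the evidence is narrow and supplies no general correction factor.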